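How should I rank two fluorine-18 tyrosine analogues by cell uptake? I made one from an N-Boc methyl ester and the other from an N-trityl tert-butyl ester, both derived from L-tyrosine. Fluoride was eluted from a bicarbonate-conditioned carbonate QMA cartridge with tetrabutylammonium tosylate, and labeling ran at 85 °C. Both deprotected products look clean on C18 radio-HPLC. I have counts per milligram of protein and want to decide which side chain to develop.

Measure each tracer's enantiomeric excess by chiral HPLC before ranking them, using 100 × (S − R)/(S + R). You may be comparing a near-racemate with an almost pure L tracer, which would confound the side-chain effect. Boc methyl esters can racemize extensively during heated labeling, and tosylate barely helps. It displaces basic anions from the cartridge, and bicarbonate conditioning makes the eluate more basic than a water rinse does. Protection appears to matter much more, so remake both from N-trityl tert-butyl esters, rinse with water only, confirm their enantiomeric purity, and repeat the uptake assay.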